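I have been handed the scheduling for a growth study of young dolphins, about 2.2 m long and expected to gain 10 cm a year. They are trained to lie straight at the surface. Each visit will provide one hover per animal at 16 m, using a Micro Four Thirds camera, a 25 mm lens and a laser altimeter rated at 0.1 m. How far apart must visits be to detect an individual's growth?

Changes in posture could mimic growth, but the trained position should keep those small.

More troubling is that I'll be subtracting two large, similar numbers, each scaled by its own close-range distance reading. At close range a modest misreading rescales the whole object appreciably, and a small difference carries the noise of both measurements.

Taking the altimeter at its word, each length is good to about 1.4 cm and a difference to 2 cm. Growth would reach twice that noise in five months. Yet lengths from 16 m actually scatter by around 2%, putting the noise in a difference above 6 cm. I'd need some fifteen months, and a five-month schedule would show false spurts and shrinking dolphins.

So the height has to change before I set dates. Effective height error is probably 0.3–0.4 m, enough to outweigh pixel error, and flying at 40–50 m improves precision about two- to threefold without much altering mean accuracy. At 45 m, a spread near 1% would let expected growth reach the same threshold in about eight months. Averaging four separate hovers should roughly halve that.

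I'll pencil in six-monthly visits with four hovers at 45 m. As the size of the gain is approximate, I'll measure our own spread on a floating target of known length before confirming the calendar.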